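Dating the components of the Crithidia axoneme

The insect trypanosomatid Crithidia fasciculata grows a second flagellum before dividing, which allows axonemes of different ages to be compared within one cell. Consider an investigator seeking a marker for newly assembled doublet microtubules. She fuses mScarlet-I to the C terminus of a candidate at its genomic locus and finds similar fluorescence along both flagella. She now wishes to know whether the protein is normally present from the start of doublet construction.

Similar fluorescence establishes that the fusion can enter a growing axoneme. Extending that conclusion to the unmodified protein requires independent evidence. In the related Trypanosoma brucei, C-terminal tagging can cause a protein characteristic of mature flagella to appear in new ones as well, with its axonemal position preserved. Trypanosomatids rely heavily on 3′ untranslated regions (UTRs) to regulate expression, and conventional C-terminal cassettes replace them. Alternatively, the tag may weaken interactions that hold incorporation back. Neither healthy motility nor a larger sample rules out these effects.

The procedure has five steps, of which the first matters most.

1. Prepare a separate line tagged at the N terminus, preserving the native 3′ UTR. Keep mScarlet-I as the fluorophore, because a slower one could mimic late arrival. Document the UTRs changed in each line, remembering that N-terminal tagging usually replaces the 5′ UTR and may itself affect the protein.
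2. Collect images of cells bearing two flagella. Establish which is new for this species, for instance by using stages at which it is clearly shorter.
3. Subtract background, express each flagellum's intensity per unit length, and divide new by old. Disregard very weak signals. Graph this quotient against new flagellum length for each line.
4. Compare the graphs. Quotients near one for both fusions support incorporation during construction. Low quotients for the N-terminal fusion alone suggest late addition concealed by the C-terminal tag.
5. Investigate discrepancies, and any excess in new flagella, in wild-type cells with an antibody or by electron microscopy of the relevant structure. Restoring the native 3′ UTR to the C-terminal construct helps show whether regulation or the tag is responsible.

Evidence for the artefact is limited and qualitative, and its mechanism is untested. C-terminal tags do not always mislead, and species may truly differ, so results from a relative cannot replace these checks in Crithidia. Until they are complete, the report should state that later addition of the native protein remains possible.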